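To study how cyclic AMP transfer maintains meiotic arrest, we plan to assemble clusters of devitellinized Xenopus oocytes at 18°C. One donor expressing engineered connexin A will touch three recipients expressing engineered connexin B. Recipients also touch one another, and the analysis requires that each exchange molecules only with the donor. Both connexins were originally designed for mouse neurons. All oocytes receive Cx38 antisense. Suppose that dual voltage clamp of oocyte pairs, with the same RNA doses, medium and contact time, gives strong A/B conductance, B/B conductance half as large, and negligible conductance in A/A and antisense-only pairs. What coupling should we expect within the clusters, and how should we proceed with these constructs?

I have two kinds of contact in each cluster. Donor to recipient is A/B, which couples strongly, and recipient to recipient is B/B, which gives half that conductance. Whatever selectivity these proteins were designed to have in mouse neurons, it need not hold in frog oocytes at 18°C, and the pair recordings are the relevant evidence.

Could the B/B signal be an artefact? Endogenous Cx38, or cytoplasmic bridges caused by devitellinization, should also have coupled the antisense-only and A/A pairs. Both were negligible, so the coupling depends on B. RNA dose, medium and contact time all match, so I should expect it in the clusters too.

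It is also too large to neglect. A recipient touching two others would have about as much total conductance to them as to the donor. Conductance does not translate directly into cyclic AMP permeability, but I have no grounds to assume B/B channels exclude it. Identical recipients might exchange little net cyclic AMP, yet any difference in expression or maturation would create a gradient. Lowering the B dose would probably weaken the wanted junctions as well, without ensuring isolation.

However, only the recipients need a connexin that fails to pair with itself. If I put B in the single donor, it has no B neighbour. Every donor contact remains A/B, and every contact between recipients becomes A/A. The silent A/A pairs also argue against A docking appreciably with residual Cx38. Reversal could matter if the junction rectifies, though at similar resting potentials a passive channel cannot act as a one-way valve for cyclic AMP.

As drawn, the clusters would almost certainly have coupled recipients and violate the analysis. I would swap the constructs, with B in the donor and A in all three recipients, keeping the antisense and tested RNA doses. Since the recordings establish only electrical coupling, I would first confirm cyclic AMP transfer in a pair with that orientation.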